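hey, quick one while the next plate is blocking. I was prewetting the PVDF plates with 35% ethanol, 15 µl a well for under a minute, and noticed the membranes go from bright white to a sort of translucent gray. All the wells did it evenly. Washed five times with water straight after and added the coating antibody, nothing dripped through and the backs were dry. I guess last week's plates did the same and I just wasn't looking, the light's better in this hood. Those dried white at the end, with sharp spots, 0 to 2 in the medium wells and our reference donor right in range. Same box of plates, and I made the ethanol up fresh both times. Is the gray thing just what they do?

Yes, that's just what they do. Dry PVDF looks white because its air-filled pores scatter light, and it turns translucent gray when liquid replaces the air. An even gray across every well means the membrane has wetted properly and is ready to bind your coating antibody. It goes white again as it dries, as last week's plates did.

Your volume, timing and washes are all standard, and the dry backs and last week's controls give you no reason to change anything.

Now that you can see it, the color makes a handy check. If a well ever stays white at the ethanol step, the drop has probably caught on the wall, so tap the plate gently to bring it down before washing. Carry on with the next plate.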